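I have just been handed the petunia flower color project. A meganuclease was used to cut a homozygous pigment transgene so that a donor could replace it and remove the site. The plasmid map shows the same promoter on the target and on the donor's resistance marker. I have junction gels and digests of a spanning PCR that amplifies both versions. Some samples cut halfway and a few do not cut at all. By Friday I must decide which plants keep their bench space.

A real junction molecule need not come from the target locus. With that promoter on the marker, the donor can recombine with itself, land anywhere and give me a perfect band. A half-cut amplicon could then just mean one mutated allele, or altered leaf cells that will never make gametes. So I cannot read those plants as replacement heterozygotes.

The uncut samples interest me more. Losing both sites suggests that the nuclease worked hard and early, which is when I would expect an inherited replacement. I will check that the parental control cuts completely, calculate cut over total signal, and keep junction-positive plants near zero first. Long junctions stay in, since one side may have healed by end joining. Half-cut plants get whatever room remains.

Both alleles could simply be mutated, and support for this ordering is slim. I will therefore test about twelve selfed seedlings per plant, looking for the junction, no original allele and a purely donor-derived spanning product. Then I will check both ends by blot and long-range PCR.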